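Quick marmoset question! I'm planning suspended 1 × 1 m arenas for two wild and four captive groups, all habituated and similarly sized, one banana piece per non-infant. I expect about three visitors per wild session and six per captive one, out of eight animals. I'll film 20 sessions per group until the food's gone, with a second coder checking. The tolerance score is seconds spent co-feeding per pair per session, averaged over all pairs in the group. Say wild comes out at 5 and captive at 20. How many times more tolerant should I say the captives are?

Dividing 20 by 5 gives four, but look at which pairs go into that average. Eight animals make 28 pairs, and a pair can only co-feed if both members turn up. Three visitors make 3 possible pairs, while six make 15. All the others contribute zeros, so the captives have five times as many pairs able to score.

Working backwards, the wild score represents 5 × 28 = 140 pair-seconds per session, or about 47 seconds per attending pair. The captive score represents 20 × 28 = 560 pair-seconds, or about 37 seconds per attending pair. That is a captive-to-wild ratio of roughly 0.8. It is approximate because attendance will vary between sessions, but attendance alone is enough to account for the whole fourfold gap.

Staying away could reflect intolerance, if subordinates are avoiding dominants. But wild animals may also be foraging elsewhere or keeping watch, while captives have the arena close by and little else to do. Your score can't separate those explanations, and a second coder won't help with that.

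I'd report attendance separately, calculate co-feeding per attending pair for each session, and allow for how long the food lasts. If you can, also record who is nearby but doesn't enter.

So don't say the captives are four times more tolerant. Say that twice as many attend, and that pairs which attend co-feed for broadly similar times in both settings.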